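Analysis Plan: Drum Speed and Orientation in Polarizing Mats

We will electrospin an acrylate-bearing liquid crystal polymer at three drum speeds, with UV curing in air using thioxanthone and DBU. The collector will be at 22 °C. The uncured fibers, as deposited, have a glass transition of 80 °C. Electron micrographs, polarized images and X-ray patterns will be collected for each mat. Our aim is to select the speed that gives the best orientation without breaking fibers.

Collection will remain at room temperature, and speeds will be compared directly. Collector warming deserves consideration when oligomers land above their glass transition and cure slowly in air. In that case, only gelation stops fusion and relaxation, and a surface near 50 °C may help. Our fibers land almost 60 degrees below their glass transition, so vitrification already holds their shape and order. No heated arm is needed.

Each independent spinning run will count as one replicate. We will randomize the order of speeds and hold solution concentration, UV exposure and collection time constant. Fiber diameter and breakage will be scored on coded electron micrographs, while polarized images will provide a separate check of molecular alignment. Hermans orientation factors will be calculated from background-corrected azimuthal X-ray profiles and reported with confidence intervals.

A spare piece of each mat will be washed in dichloromethane to assess crosslinking, since a glassy fiber can hold its shape while remaining soluble. We will choose the speed with the highest mean orientation among those producing continuous fibers.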